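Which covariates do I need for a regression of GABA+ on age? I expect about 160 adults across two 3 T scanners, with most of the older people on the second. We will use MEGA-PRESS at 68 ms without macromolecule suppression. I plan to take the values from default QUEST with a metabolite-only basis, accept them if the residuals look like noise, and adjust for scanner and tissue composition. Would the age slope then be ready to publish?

Settle the fit before the covariates. With that basis, QUEST's GABA peak can broaden into the feature at 3.2 ppm. The residual looks excellent, yet the estimates can track grey matter fraction, a stand-in for accuracy, worse than those from visibly imperfect fits. A scanner covariate removes an offset, but it cannot repair people being in the wrong order.

Refit with a macromolecule Gaussian in the basis (3.0 ppm, 14 Hz full width at half maximum, two-proton scaling), and use its sum with GABA as your outcome. This brings QUEST's tracking into line with other fitters, although the peak can remain too broad.

Next, draw the components, baseline and residual over each scanner's average spectrum between 2.8 and 3.4 ppm. If the peak reaches across 3.2 ppm, rerun about 20 spectra with a linewidth cap, covering both scanners and the age range. If the baseline climbs into the peak, try stiffening it.

A simple rescaling leaves within-scanner comparisons standing. If people change rank, or age groups or scanners move unequally, refit everyone with a model free of both faults and publish the slope from both analyses.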